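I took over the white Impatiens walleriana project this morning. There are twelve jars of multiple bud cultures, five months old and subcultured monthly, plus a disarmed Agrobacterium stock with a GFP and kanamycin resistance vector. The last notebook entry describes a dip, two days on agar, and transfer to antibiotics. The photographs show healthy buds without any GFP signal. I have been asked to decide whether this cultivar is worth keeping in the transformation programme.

A quick verdict would blame the cultivar for a blank that the schedule alone could explain. These clusters give next to nothing after two or three days of co-culture, and transform well only after six or seven. Nobody has established why. Since the buds stayed healthy, I will give them more time before considering wounding or vacuum infiltration.

Simply leaving them on agar would invite overgrowth. Barely damp filter paper holds the bacteria back for as long as ten days, and that is what makes the wait possible.

1. I will cut clusters about 5 mm wide from the jars.
2. I will adjust the bacteria to OD600 0.5 in half-strength MS containing 30 g/L sucrose and 200 µM acetosyringone, at pH 5.4.
3. The clusters will soak for 30 minutes at room temperature before I draw off the suspension.
4. Each 100 mm dish will get filter paper, about 40 µL of inoculation medium and ten clusters, without agar.
5. The dishes will stay in darkness at 24°C for six full days while I watch for shrivelling or slime.
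6. I will transfer directly to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Shoots should take five to eight weeks. They will elongate under that selection and root at 35 mg/L kanamycin.

Support for the exact timing is thin, so I will run three, five, six, seven and nine days side by side, with four dishes each, and then repeat. At one fixed time after inoculation, I will record browning, overgrowth and the percentage of inoculated clusters showing GFP. I want the shortest period with nearly the best expression and healthy regeneration.

Before reporting any stable lines, I will check rooted plants for even fluorescence and confirm integration molecularly, crediting at most one event to each original cluster. Only then can I judge the cultivar fairly.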